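An immunologist would expect normal T cell responses to a control peptide to mean that antigen display is intact. I read that chloroquine can reduce the display molecule, MHC-I, without disturbing that control, probably because so much peptide is supplied that the T cells respond maximally anyway.

My reading on bacterial sensor kinases is firmer about the cause. Crippled mutants can regulate a reporter normally because their leftover activity suffices, and direct rate measurements expose them. Either way, passing the test doesn't establish full strength.

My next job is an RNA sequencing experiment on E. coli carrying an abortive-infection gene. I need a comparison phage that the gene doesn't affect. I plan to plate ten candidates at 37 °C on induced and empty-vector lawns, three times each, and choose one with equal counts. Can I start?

I would also be certifying something as unimpaired because it clears a low bar. The plaque is my T cell response or reporter, and progeny yield is the quantity out of sight. A substantially inhibited phage probably still forms plaques. My "unaffected" comparison could then trigger defense, and I would subtract away the response I want to study.

Plating can understate protection even with perfect agreement between repeats, so all ten candidates need a liquid multiplication test. After checking that induction doesn't slow growth, I'll infect both strains at 0.001 to 0.01 phage per cell for roughly three hours, adjusted so that control yield is up at least a hundredfold and still rising. I'll titer cell-free samples on defense-free cells, and choose a phage only if both its counts and its yields match across three biological replicates.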